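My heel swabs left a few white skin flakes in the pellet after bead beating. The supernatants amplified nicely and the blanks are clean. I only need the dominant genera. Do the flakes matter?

No, the flakes don't matter for identifying the dominant genera. Heel skin is heavily keratinised and often survives bead beating that breaks open the bacteria on it. A few cells may stay trapped, but they're unlikely to change which genera come out on top.

With good amplification and clean blanks, go ahead and sequence, including the blanks. Next time, keep the same beating settings and leave the flakes in the pellet so they don't clog a column.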